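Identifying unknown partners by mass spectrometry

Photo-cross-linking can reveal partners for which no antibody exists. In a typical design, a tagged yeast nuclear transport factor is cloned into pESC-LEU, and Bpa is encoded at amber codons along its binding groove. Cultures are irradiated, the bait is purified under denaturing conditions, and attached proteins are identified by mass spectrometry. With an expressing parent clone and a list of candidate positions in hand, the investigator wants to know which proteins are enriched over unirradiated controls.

The first task is to repair the parent clone. A leucine tRNA gene, often missing from plasmid maps, begins 463 nucleotides ahead of the LEU2 start codon in pESC-LEU and is reported to lower Bpa incorporation sharply. Only bait containing Bpa can capture a partner, so the stock vector may leave true partners below the detection limit of a spectrometer, just as on a blot.

Check that the HpaI and SfoI sites within the tRNA gene are unique in the clone. Cut with both enzymes, purify the large fragment, and join its blunt ends. Where the sites are unsuitable, remove the gene by inverse PCR while preserving the LEU2 promoter. Sequence the junction, confirm growth on medium lacking leucine, and derive every amber mutant from this plasmid. Inspect any other LEU2 vector for the same gene.

The mechanism is unsettled, and the evidence is qualitative and limited to one multicopy vector. Expressing one amber bait from both backbones, with and without Bpa, shows how much the repair matters locally.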